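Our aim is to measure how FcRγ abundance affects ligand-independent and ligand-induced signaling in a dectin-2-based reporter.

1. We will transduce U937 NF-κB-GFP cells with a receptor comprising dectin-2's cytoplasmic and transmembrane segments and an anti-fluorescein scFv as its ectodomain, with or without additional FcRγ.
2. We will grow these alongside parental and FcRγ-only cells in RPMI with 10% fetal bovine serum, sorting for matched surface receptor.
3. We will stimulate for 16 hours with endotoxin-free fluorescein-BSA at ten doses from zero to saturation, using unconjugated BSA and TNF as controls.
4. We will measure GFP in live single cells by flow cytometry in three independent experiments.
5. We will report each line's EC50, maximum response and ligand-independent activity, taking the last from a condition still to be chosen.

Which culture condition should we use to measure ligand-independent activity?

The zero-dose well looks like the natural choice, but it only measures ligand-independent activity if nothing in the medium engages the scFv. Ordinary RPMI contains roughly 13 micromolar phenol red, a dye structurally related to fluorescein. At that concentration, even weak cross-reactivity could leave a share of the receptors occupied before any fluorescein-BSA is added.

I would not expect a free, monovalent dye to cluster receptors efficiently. Since clustering is what triggers signaling through FcRγ, a loose chemical resemblance is too little reason to change the medium. Is anything present that could bind several receptors at once? With intact dectin-2 there would be, because its lectin domain can recognize mannose structures on neighboring cells and serum proteins. Your construct replaces that whole domain with the scFv, however, and neither the cells nor the serum carries fluorescein. An untreated well can therefore be taken as unstimulated.

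I would use the zero-dose wells in ordinary RPMI with 10% fetal bovine serum, incubated for 16 hours alongside the stimulated wells. Report each receptor line against its counterpart without the receptor, using parental cells for normal FcRγ levels and FcRγ-only cells for raised levels. That accounts for autofluorescence, responses to serum and signaling through the adaptor's native partners. The unconjugated BSA wells should give the same baseline, and your EC50, maximum and ligand-independent activity will all describe the same culture conditions.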